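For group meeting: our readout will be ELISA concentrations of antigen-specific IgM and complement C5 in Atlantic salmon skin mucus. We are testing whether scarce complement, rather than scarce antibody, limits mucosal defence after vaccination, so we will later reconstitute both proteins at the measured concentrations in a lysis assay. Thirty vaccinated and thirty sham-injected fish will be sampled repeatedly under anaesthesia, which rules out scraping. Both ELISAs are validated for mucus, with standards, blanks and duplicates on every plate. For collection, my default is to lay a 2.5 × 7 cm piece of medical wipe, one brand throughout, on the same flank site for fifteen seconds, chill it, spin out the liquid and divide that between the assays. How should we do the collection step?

The quantity needed is the concentration of each protein on the skin, because those values will set the composition of the lysis assay. Each protein must pass from mucus into the wipe, survive chilling, leave the wipe during spinning and be detected.

At the skin, residual water could dilute the sample, but it would dilute both proteins together, and consistent draining limits the effect. Brief absorption should cause little of the bleeding that would introduce plasma proteins. Prompt chilling slows proteolysis and complement activation, while repeated handling applies equally to both groups. At the far end, the validated ELISAs cover matrix interference.

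That leaves the passage through the wipe. A piece measuring 17.5 square centimetres presents a large fibre surface to a small volume of dilute protein. Some protein may adsorb, and some may remain in mucin gel trapped among the fibres. IgM is a large tetramer in salmon, whereas C5 is much smaller and has different surface chemistry, so there is no basis for assuming equal recovery. Plate standards never touch the wipe and cannot reveal such losses.

Using one brand makes the bias consistent, which might suffice for comparing vaccinated with sham fish. It does not protect a comparison between two proteins. If, for illustration, 80% of IgM but only 20% of C5 emerged, complement would appear four times scarcer relative to antibody than it really is. Reconstitution would copy that error and could appear to confirm the hypothesis. The direction and size of any loss are unknown, so the wipe cannot yet be trusted for this purpose.

Collection should therefore avoid the absorbent. Drain each anaesthetised fish for a fixed time, gently aspirate surface mucus from the same flank area with a positive-displacement pipette into a chilled low-binding tube, and divide it between the assays. Before starting the series, confirm on a few spare fish that this yields enough volume and that known additions of both proteins are recovered through the whole procedure.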